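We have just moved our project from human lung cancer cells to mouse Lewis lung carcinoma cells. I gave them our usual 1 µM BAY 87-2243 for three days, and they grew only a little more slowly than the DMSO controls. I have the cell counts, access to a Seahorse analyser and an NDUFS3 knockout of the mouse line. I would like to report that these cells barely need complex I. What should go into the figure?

First show that complex I is blocked. Mouse cells can need roughly twentyfold more BAY 87-2243 than human cells, and partial inhibition can already slow growth. Titrate to at least 20 µM, following the drug with oligomycin, separately optimised FCCP, and rotenone plus antimycin A. Subtract the final rate from each FCCP rate, then divide treated by vehicle. Repeat your growth experiment at the lowest dose bringing that ratio near zero. Include the knockout, giving both genotypes pyruvate and uridine. Unaffected knockout growth supports specificity, however high the dose looks.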